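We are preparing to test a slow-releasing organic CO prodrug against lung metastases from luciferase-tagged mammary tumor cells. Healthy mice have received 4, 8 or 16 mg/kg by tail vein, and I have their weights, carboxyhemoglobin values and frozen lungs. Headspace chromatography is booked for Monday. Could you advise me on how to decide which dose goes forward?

The customary choice is the lowest dose that raises lung CO, but that can discard an effective one. Lung naturally contains around 9 pmol/mg and varies by 1–2, enough to mask a useful increment.

Use your healthy animals to judge tolerability. Then image tumor-bearing mice weekly for three weeks, about six per arm, giving every dose its own CO-depleted control. Regress log signal on day, treatment and their interaction, clustering by mouse. Advance the smallest tolerated dose whose interaction reaches a preset worthwhile size and has a wholly negative 95% interval.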